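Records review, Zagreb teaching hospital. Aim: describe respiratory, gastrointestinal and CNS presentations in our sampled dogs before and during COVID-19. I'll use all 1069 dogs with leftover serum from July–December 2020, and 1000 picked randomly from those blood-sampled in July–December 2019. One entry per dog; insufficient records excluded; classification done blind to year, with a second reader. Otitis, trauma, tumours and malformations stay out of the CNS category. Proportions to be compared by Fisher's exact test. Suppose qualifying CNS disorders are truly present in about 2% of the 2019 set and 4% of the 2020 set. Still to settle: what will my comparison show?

Fisher's exact test asks whether the split of cases between two sets is more uneven than chance would readily produce if their underlying proportions were equal. Its sensitivity here depends mainly on the number of cases. Matching months, one entry per dog and blind classification make the two counts comparable.

The supposed rates give about 20 cases among 1000 dogs in 2019 and 43 among 1069 in 2020, before exclusions. The difference is two percentage points, with a standard error of roughly 0.75 points.

Could a different age or sex mix account for that? Both sets come from the same hospital and season, and the shift would have to be enormous. For illustration, if older dogs had three times the risk and their share rose from 30% to 40%, prevalence would move only from 2% to about 2.25%. Sex is a weaker candidate still. My aim is also to describe the sampled dogs, so the difference stands as a description whatever their mix.

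The comparison should show CNS presentations about twice as frequent in the 2020 set, with a prevalence ratio near 2 (95% interval roughly 1.2 to 3.4) and a two-sided p of roughly 0.01 at the expected counts. Power is roughly 70 to 75%, so significance is likely but not guaranteed. I will report it as an increase among sampled dogs, without assigning a cause.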